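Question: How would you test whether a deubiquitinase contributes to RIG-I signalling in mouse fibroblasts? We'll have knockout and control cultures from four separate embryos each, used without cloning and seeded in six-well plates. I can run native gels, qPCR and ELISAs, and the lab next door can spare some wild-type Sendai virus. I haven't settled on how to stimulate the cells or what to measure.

Best answer: People will warn you about clonal artefacts, but uncloned cultures from several embryos answer that objection.

Be more careful about borrowing a stimulus that has its own means of suppressing the response. With such a tool, you see only the signalling that escapes suppression, which may be insensitive to a protein with a supporting role.

Your neighbours' virus has two relevant antagonists, C and V. Whether they are to blame is unresolved, but it induces normal interferon in TRAF6-deficient fibroblasts, whereas strains defective in either reveal a partial loss. If your enzyme is similar, which can't be predicted, you would wrongly write it off.

Plan on the basis that wild-type Sendai can give high, matching interferon despite a missing contributor. Use it alongside established C- or V-deficient strains at identical dose and time, and add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Run ELISAs for IFNα, IFNβ and IL-6, backing up IL-6 with IκBα transcripts to assess NF-κB. Your native gels will cover IRF3, but normal dimers don't clear IRF7, so follow non-α4 IFNα transcripts from early time points too. Should anything fall, put the enzyme back and look for rescue under that same stimulus.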